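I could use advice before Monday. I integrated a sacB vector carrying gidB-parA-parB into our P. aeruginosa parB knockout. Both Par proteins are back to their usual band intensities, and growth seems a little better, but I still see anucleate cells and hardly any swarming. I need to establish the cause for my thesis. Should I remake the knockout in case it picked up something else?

Keep the knockout and finish the exchange. Normal bands do not guarantee rescue in a parB integrant, even for segregation, possibly because blots miss small dosage or timing errors.

Counterselect on sucrose, then use PCR and sequencing to find a clone with only the wild-type locus and no vector. Repeat nucleoid counts, swimming and swarming beside the parent, knockout and integrant. Evidence on integrants is limited, so let this comparison decide. If the clone recovers, the replaced region was responsible. If it stays defective, look for another mutation.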